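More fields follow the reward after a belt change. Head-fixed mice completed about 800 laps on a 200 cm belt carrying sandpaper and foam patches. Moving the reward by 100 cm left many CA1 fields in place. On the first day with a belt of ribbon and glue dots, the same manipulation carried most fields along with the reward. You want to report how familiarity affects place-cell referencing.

The standard reading assigns the difference to novelty, but it overlooks that the ribbon belt also came second. A second environment with an unchanged task can stay dominated by goal referencing after the mice know it well.

The essential fix is to train with a fixed reward until the ribbon belt also has about 800 laps, then test again. Record 100 laps, move the reward 100 cm, and record 100 more. For cells reliable in both blocks, convert the peak change Δ to d = min(|Δ|, 200 − |Δ|). Score d ≤ w as space-referenced, d ≥ 100 − w as goal-referenced, and the remainder as intermediate, where w is the shift at which a fixed-reward histogram reaches chance.

Compare each mouse with its original baseline. Recovery favours novelty, while a continuing bias favours history. Never merge both belts under "familiar." Retest controls kept on the first belt to gauge time and repeated moves, and counterbalance belts in future cohorts.

Verify the bias before assuming it. It rests on few animals, and in virtual reality the increase can be modest, for unknown reasons.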